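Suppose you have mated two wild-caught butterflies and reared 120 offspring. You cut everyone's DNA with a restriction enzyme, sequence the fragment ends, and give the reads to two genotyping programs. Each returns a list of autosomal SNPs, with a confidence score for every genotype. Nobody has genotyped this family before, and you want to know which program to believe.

These genotypes are inferred from a handful of reads, so misread bases can become confident heterozygotes. Most positions are monomorphic, so false SNPs accumulate there, beyond any comparison of shared, segregating markers.

Therefore, sort each program's entire list by the proportion of heterozygous butterflies. Under 20% indicates AA×AA, and every minor-allele call is wrong. Over 80% indicates AA×aa. The remainder are AA×Aa, or Aa×Aa when minor allele frequency exceeds 0.37. Count Mendelian violations within each class, at cutoffs giving equally many segregating-site calls. Programs that tie on real markers can differ tenfold or more in invented ones.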